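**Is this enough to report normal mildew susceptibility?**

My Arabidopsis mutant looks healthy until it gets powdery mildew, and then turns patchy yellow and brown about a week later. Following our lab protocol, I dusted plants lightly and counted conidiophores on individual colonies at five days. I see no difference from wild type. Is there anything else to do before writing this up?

**Best answer:** Yes, because that could be a false negative. You counted while the fungus still had living tissue, and heavier infection can bring necrosis on sooner and more strongly. Give both genotypes around 100 conidia/mm², stain at seven days, and divide conidiophore totals by the leaf area inspected. Choose fields randomly and keep dead or empty ones. Repeat your light dusting alongside. Normal early growth with less late sporulation suggests late-acting resistance. These conditions are not widely validated, so trust a negative only if lesions appeared well before sampling.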